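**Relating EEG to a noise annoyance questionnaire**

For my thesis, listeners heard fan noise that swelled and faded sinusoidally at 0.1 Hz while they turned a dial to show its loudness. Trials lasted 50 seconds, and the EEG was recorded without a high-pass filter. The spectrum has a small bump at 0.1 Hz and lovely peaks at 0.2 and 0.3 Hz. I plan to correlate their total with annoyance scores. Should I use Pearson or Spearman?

**Accepted answer**

Change the score first, because that total could mostly measure dial turning. Tracking such a slow sound can create harmonics with little effect on the fundamental. Use only 0.1 Hz unless the higher peaks survive in runs where people just listen, and then estimate them from those runs.

Even your small bump may come from short responses to each swell, so proceed as follows.

1. Take a 0.5-second moving mean of each trial, s0, to get s1.
2. Pass s1 through a 2-second median filter and then a Gaussian (1-second full width at half maximum) to get s2.
3. Fourier transform s0 − s1 + s2 and average log power across trials, giving L.
4. At Cz and its neighbors, average referenced, compute L(0.1) − [L(0.08) + L(0.12)]/2.
5. Test whether group scores exceed zero and whether coherence of the trial phases, |mean(exp(iφ))|, exceeds chance.

Sound may well fail these tests. If so, report no reliable response and skip the correlation, however attractive the harmonics are. The evidence here is thin, so even a surviving fundamental needs checking in listening-only runs.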